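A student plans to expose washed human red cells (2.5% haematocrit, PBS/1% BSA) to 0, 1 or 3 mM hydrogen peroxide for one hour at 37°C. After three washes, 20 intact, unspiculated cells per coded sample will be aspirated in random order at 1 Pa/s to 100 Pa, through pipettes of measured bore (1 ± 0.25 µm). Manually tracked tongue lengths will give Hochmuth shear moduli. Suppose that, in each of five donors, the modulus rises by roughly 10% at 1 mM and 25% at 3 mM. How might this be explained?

The Hochmuth modulus scales with the square of the pipette radius, so a bore 25% off nominal could produce an error of roughly 50%, larger than either effect. Could the shift therefore come from the measurement? That would require bore or tracking errors to follow peroxide dose in all five donors. Here each bore is measured and enters the calculation, coding prevents biased tracking, and random order spreads pipette changes and pressure drift across treatments. The remaining errors add scatter, which averaging 20 cells reduces, and would hardly generate the same graded rise five times.

The best explanation is dose-dependent oxidative stiffening of the membrane skeleton. Resistance to shear comes mainly from the spectrin-actin network beneath the bilayer, whose flexible spectrin tetramers extend and rearrange as the tongue enters the pipette. Peroxide crosses the membrane readily, and the portion that escapes catalase and other defences oxidises haemoglobin to methaemoglobin and reactive ferryl species. These promote cross-links between globin and spectrin, while denatured haemoglobin binds band 3. Oxidation of skeletal protein thiols and products of lipid peroxidation can add further links.

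A more heavily cross-linked network extends less at a given suction, giving shorter tongues and a higher modulus. Covalent changes survive the washes and can occur while cells still look normal. Mild damage at 1 mM and more extensive cross-linking at 3 mM would account for the rises of 10% and 25%.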